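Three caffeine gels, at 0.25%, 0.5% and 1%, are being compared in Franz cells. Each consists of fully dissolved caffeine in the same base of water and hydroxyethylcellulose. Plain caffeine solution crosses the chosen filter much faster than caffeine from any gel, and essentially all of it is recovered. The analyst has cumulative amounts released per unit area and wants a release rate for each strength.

Drug must leave the vehicle and then cross the filter, so both resistances shape the data. When lipid vesicles associate with a filter, its resistance can vary by formulation, and every formulation needs comparing across membranes. These gels share one base without vesicles, so the solution check suffices.

Diffusion in the gel therefore controls release. The depleted layer deepens as √(Dt), giving Q = 2C₀√(Dt/π) early on, for amount per area Q, starting concentration C₀, diffusivity D and time t. Keep the filter, plot Q against √t and report the slopes.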